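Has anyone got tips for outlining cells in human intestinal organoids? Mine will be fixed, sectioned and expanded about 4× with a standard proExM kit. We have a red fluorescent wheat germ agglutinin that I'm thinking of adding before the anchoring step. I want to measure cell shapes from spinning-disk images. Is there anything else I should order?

Order biotinylated WGA, streptavidin acrylamide and a biotin-coupled dye. In expanded mouse brain, ordinary anchoring keeps little WGA signal, even after vivid staining. Applying the biotinylated lectin and then streptavidin acrylamide before gelling, with the dye added after digestion, gives brighter images.

Labs report differing outcomes, and carryover to organoids isn't established. So expand three neighboring sections: your red conjugate, this combination, and the combination minus WGA for background. Image them identically. If your conjugate outlines the cells, keep it. If it's too dim and the combination clearly beats both, move over.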